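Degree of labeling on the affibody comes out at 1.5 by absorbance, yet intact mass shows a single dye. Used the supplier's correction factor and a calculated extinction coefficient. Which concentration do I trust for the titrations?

Use the concentration from the dye's visible peak, taking one dye per protein, provided you've ruled out free dye. Intact mass is the better evidence for stoichiometry, but it can easily miss unconjugated dye.

The likeliest culprit is the corrected 280 nm reading. Affibodies have few aromatic residues, so the dye can contribute much of that absorbance, and a modest error in the correction factor becomes a large error in protein concentration. If that's the whole explanation, your true concentration is 1.5 times the protein figure you calculated.

Leftover dye would give the same result with the opposite answer, making the dye-based figure too high and the corrected protein figure roughly right. To distinguish them, look for a separate dye peak in the LC absorbance trace, or scan an unfixed tricine gel for fluorescence before the front runs off. You'd need about a third of the dye to be free to explain the whole discrepancy. If it's there, repurify by reverse phase or size exclusion and measure again.

Dye absorbance can also shift on conjugation, so if you need better than roughly 20% accuracy, run a BCA assay against unlabeled affibody with a dye-only blank, or send a sample for amino acid analysis. Once free dye is excluded, go ahead and titrate, since you can rescale the concentrations and refit afterward.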